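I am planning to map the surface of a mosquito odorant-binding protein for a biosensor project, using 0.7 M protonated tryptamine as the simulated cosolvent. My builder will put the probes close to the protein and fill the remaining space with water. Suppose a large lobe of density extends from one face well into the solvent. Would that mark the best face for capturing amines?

I could be looking at poor mixing. Protonated isoindoline, though charged, mixes unevenly from a starting layer near 1 M in GAFF2/TIP3P, so tryptamine deserves a check. I'll disperse it with counterions in plain water at 0.7 M and follow cluster sizes for about 20 ns. If clusters last, I'll try a chargeless ring-centre dummy acting only between probes (Rmin = 12 Å, ε = 0.0001 kcal/mol), against a matching run without it. Otherwise my parameters stay. Either way, I'll remap from a scattered start and choose a face once the bulk is uniform.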